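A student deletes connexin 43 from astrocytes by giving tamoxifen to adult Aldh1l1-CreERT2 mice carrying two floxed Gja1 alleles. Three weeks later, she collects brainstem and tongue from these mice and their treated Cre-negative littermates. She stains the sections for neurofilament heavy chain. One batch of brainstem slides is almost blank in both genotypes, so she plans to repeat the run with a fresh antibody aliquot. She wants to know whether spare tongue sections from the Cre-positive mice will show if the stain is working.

The spare sections are suitable. A positive control needs to contain the antigen, and the myelinated axons in tongue nerves are rich in neurofilament heavy chain.

Tongue nerves from this line become unreliable controls when the antibody detects the product of the floxed gene and Schwann cells supply that product. Aldh1l1-CreERT2 can act in these peripheral glia, so such staining may fall after tamoxifen. Here, however, the antibody recognizes an axonal protein made by neurons from an unmodified gene. Recombination at Gja1 does not remove it, and there is no need to map Cre activity for this purpose.

The student should proceed in the ordinary way. She should process tongue and brainstem together with the same reagents, include a section without primary antibody, and look for bright fibers in the bundles running between the muscle fascicles. If those fibers stain and the brainstem remains blank, she should examine how the brainstem was fixed and stored. If both tissues are blank, she should check the shared reagents and the microscope settings.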